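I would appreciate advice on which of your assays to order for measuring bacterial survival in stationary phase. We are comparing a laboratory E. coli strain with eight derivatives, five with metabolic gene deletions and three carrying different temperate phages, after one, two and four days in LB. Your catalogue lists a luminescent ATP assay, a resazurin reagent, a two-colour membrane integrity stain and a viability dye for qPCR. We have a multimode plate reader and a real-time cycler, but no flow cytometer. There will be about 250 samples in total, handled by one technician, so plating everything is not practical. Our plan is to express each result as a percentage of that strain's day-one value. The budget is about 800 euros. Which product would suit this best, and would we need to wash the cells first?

Of those four, I'd choose the two-colour membrane integrity stain, read on your plate reader. It measures intact cells and can overestimate survival, so it needs checking against some colony counts.

- ATP and resazurin signals depend on metabolism, which both starvation and your deletions alter. Normalising to day one won't correct that.
- Viability qPCR also depends on membrane integrity, and adds extraction work and costs likely to exceed your budget.

Yes, please wash the cells, since LB and released DNA add background. Pellet them, wash once in 0.85% saline and dilute every sample by the same factor into the linear range. Stain in black plates for 15 minutes in the dark, including saline blanks and standards mixed from live and isopropanol-killed cells.

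Record OD600 as well as the green/red ratio, because lysed cells disappear from the measurement, which matters especially for your lysogens. Certain lysogens lyse heavily early in stationary phase, a loss your day-one baseline would hide. Yours may not, so run a 24-hour OD curve first and, if it drops, take an extra baseline sample at the peak. Plate one culture per strain at each time point, 27 samples in all, to check agreement.

Before ordering, confirm that the pack price covers about 400 wells, and consider spot plating. With 96-well dilutions, a multichannel pipette and 10 µl spots, one technician can handle about 85 samples per time point in a day. It is cheaper, and I would use it throughout if survival falls below about 10%, where the stain resolves differences poorly.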